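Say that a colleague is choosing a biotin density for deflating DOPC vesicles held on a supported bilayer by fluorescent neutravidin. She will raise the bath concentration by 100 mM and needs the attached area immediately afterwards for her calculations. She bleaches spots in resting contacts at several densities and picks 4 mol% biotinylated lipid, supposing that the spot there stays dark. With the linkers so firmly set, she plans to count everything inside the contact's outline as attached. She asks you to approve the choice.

A flat recovery curve arises when bleached and unbleached linkers fail to trade places during the recording. It describes a contact at rest and does not show that linkers will hold their positions during deflation. A hyperosmotic shock opens blisters even at 4 mol%, and the neutravidin moves sideways into the surviving contact. Her outline would therefore include detached membrane and overstate the attached area.

Density changes the pattern. Crowded contacts give smaller, more closely spaced blisters that lie nearer the rim. Shock strength is the better way to limit detachment, which ranges from almost none near 25 mM to as much as half the patch near 150 mM.

She should add a lipid dye and film both channels through the shock. She should then integrate the background-subtracted linker signal over the adhered region, using an unshocked chamber to correct for fading. Dark holes with an unchanged integral mean that the linkers have relocated, while a decline calls for a look at breakage or anchor pull-out.

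Approve 4 mol% with a revised plan: use 25 mM if she needs a nearly unbroken contact, or keep 100 mM and subtract the holes from her area.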